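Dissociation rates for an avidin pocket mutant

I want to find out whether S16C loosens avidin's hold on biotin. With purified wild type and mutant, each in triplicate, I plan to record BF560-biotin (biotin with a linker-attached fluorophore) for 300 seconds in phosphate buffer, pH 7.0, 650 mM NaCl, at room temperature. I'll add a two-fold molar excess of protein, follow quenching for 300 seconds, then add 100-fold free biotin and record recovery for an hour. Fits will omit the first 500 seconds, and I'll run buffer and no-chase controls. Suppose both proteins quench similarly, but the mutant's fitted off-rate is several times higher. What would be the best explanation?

Similar quenching indicates that both proteins bind the probe. Excess free biotin then blocks rebinding, so fluorescence recovery reports dissociation, with the controls accounting for drift and bleaching.

Could the bulky dye create the difference? It can shift absolute off-rates, but both proteins receive the same probe, and the linker carries the dye out of the pocket's mouth. Residue 16 lies deep inside, beside biotin's ureido ring. To produce a several-fold difference by itself, the dye would have to interact quite differently with two proteins whose surfaces are essentially the same, which is unlikely. The comparison stands, with the rates reported as those of BF560-biotin.

Ser16 normally donates a hydrogen bond to the ureido oxygen, and cysteine's thiol is larger and a poorer donor. A several-fold rate increase needs only a roughly 3–5 kJ/mol lower barrier to escape, which fits that change.

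The best explanation is that S16C really does loosen avidin's hold on biotin, most likely by weakening this hydrogen bond.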